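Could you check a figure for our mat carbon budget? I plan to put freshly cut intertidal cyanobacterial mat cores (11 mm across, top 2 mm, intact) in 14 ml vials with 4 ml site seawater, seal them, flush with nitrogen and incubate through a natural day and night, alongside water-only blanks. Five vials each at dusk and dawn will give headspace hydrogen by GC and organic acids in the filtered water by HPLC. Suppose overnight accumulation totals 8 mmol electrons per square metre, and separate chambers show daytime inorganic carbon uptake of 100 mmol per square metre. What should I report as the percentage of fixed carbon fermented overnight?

I'll start with the arithmetic. Carbohydrate carries four electrons per carbon, so 8 mmol of electrons corresponds to 2 mmol of carbon per square metre, or 2% of the daytime uptake.

But what does that numerator represent? I only see products that escape the core and survive until dawn. In an intact mat, fermenting cyanobacteria sit within micrometres of sulfate reducers and other consumers, and seawater supplies roughly 28 mM sulfate. Hydrogen and acetate are excellent substrates for them, and diffusion out of a 2 mm core takes minutes to an hour or so, leaving plenty of opportunity for capture. Water-only blanks cannot correct for this because the consumers live in the mat.

How much would that matter? If they took half, the true figure would be 4%, and if they took nine-tenths, it would be 20%. Losses in that range are plausible, and these measurements cannot distinguish them. Unmeasured products such as ethanol would add to the shortfall, probably less importantly.

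I would therefore report that net overnight release of hydrogen and organic acids was equivalent to about 2% of daytime carbon uptake, on an electron basis. That is only a lower bound on the percentage fermented, which is probably several times higher. To get closer, I would measure dusk-to-dawn glycogen loss in matched cores kept anoxic overnight, and add vials given molybdate at dusk, at about the sulfate concentration. Molybdate would reveal the share taken by sulfate reducers, though it would still miss other consumers.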